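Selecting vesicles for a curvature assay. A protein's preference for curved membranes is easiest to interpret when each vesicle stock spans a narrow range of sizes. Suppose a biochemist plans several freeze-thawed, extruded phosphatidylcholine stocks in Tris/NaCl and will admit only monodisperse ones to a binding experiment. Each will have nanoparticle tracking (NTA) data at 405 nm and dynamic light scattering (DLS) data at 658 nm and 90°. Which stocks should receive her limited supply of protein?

Base the selection on the DLS polydispersity index (PDI) together with the unconverted, number-weighted NTA distribution. It is tempting to give the NTA data intensity weights from a thin-shell model first. For such stocks, however, this hardly reconciles the diameters and yields a relative variance, RV = variance/mean², typically around 40% lower than PDI. A stock with a PDI of 0.14 could thus score about 0.08, pass the conventional 0.1 limit, and have its binding attributed to a single curvature. Omitting conversion roughly halves the average discrepancy.

Suitable initial settings are three 1 min DLS runs, analyzed by cumulants, and three 30 s NTA recordings. Discard brief tracks and recover the distribution by iterative maximum likelihood. The iteration begins with a uniform distribution and ends when chi-squared, calculated between observed and predicted mean squared displacement histograms, changes by less than 1%. Check the resulting mean against the DLS diameter and its RV against PDI.

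The biochemist should commit her protein to stocks whose PDI is below 0.1 and whose number-weighted RV supports that reading.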